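Dear student,

A quick glance at a flat growth curve can persuade you that bacteria won't grow in wood hydrolysate. But they can make this dark liquid paler, probably by breaking down its components, while their numbers make it cloudier. A sterile blank misses the fading because nothing is living in it. In general, a blank can only correct for changes that it also undergoes.

That brings me to your project.

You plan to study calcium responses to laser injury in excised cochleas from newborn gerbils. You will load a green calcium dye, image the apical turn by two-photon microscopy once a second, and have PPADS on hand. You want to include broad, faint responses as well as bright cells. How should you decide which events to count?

You too will be reading through a living background that may change along with your target. The dye signal is your turbidity, and the epithelium is your medium. An uninjured preparation would be your sterile blank, missing whatever injury does.

I suspect your error would be upward, though. Mouse cochlear epithelium can brighten after damage without indicator, probably as supporting cells shrink. If gerbil tissue does likewise, you would map calcium where there is no rise.

Don't select events by duration or drug sensitivity, because the mouse signal also lasts about a minute and is reduced by PPADS. You can't spin out your background as a microbiologist can, so prepare dye-free cochleas from several littermates and injure them identically. Keep turn, depth, power and gain the same, and measure absolute changes from the preceding 30 seconds. Count events that follow loaded cells' outlines and stand clearly above the dye-free responses.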